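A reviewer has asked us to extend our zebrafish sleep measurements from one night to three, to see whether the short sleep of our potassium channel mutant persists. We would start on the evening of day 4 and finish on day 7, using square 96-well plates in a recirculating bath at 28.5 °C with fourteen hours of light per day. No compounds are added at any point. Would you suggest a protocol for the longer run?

The customary way to extend a run is to keep the wells uncovered for air and add water daily, but this corrects the salt concentration only momentarily. A well that loses 15% of its water becomes about 18% saltier, then is diluted all at once while you disturb the animal.

Close the plate with optical adhesive film of the qPCR type. Larvae of this age come to no apparent harm, and their behavior is said to stay stronger for longer. Nobody has put a size on that gain, and steadier salinity is only the probable cause.

Load more larvae than you need, using a trial plate to judge bubble losses. Bring the medium to the rims, dry them, and lay the film from one edge, pressing around every well. List wells with bubbles for exclusion, since these can mislead the tracker. Calibrate detection through the film in light and darkness, then leave everything unopened, without feeding or refilling.

On day 7, inspect the fish and also exclude leaks and new bubbles. If control activity has faded, check health, temperature, and adhesion, and run siblings in sealed and refilled plates side by side.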